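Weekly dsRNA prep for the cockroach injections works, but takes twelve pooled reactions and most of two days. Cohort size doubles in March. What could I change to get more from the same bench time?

I'd make a month's supply in one batch and freeze it. Most of your time goes on steps that take about as long at any scale, and dsRNA keeps for months at −20°C, or longer at −80°C. Use single-session aliquots.

Replace the twelve small reactions with a few of 200 to 500 µl, keeping concentrations the same, and let them run overnight. Clean up by sodium acetate and isopropanol precipitation, or phenol and chloroform extraction first if you need cleaner material, since small spin columns saturate easily. Make a large stock of template too, so that PCR drops out of the weekly routine.

Check your yield before scaling. A high-yield kit should give roughly 40 to 100 µg per 20 µl. If you're well below that, try 1 µg of template per 20 µl and compare RNA before and after cleanup to find the loss. If your template has inward-facing T7 promoters, a plasmid with outward-facing ones, each transcribing an opposite strand from its own target copy, can give severalfold more, probably by avoiding polymerase collisions. Overnight reactions may narrow that gap, so try those before recloning.

If kit cost becomes limiting, bulk T7 polymerase with separately bought NTPs and pyrophosphatase is much cheaper, though it needs a magnesium titration. For many milligrams of one unchanging target, get a quote for commercial synthesis.

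Try one large batch before March and compare its gel and knockdown with your current prep.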